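Dear colleague,

A fluorescent spot on a young mouse's axon can shift within five minutes. Photograph it daily, and you may record one synapse lost and another gained, although the same spot was there all along.

Crystal screens suffer similarly. They recognise bound compounds as departures from an average structure, so a restless protein loop registers as binding. Both methods mistake commonplace variation for events, which brings me to your schedule.

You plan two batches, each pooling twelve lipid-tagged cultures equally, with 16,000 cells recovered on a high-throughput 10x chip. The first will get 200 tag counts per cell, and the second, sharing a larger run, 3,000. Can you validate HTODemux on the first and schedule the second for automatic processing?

Any unexpected positive counts as an event here too, so background can inflate the total. A stray tag is your moving spot, and a false doublet your lost synapse. Limited evidence shows HTODemux and GMM-Demux discarding more singlets beyond an optimal depth, probably by mistaking contamination for signal. Your second batch could therefore look badly prepared merely through being read more deeply.

Schedule validation for both. Above roughly 100 counts, use demux_tags or deMULTIplex2, and expect about 6% called doublets: 0.4% per 1,000 cells, times eleven-twelfths. Check that before requesting further reads. Also flag too few doublets or many unassigned cells, particularly if anyone substitutes hashSolo or hashedDrops.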